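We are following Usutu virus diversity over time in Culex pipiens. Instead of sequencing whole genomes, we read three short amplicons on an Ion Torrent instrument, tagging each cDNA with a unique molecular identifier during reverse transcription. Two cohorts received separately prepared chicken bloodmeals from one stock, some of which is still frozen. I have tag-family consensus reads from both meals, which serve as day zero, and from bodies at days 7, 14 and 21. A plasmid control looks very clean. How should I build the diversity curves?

Validate day zero before drawing anything, because both curves depend on it. Blood may oxidize guanine in viral RNA, causing adenine to be inserted opposite it during reverse transcription. The result is a false G>U variant, seen as G>T in reads. Every read in a tag family inherits that first copying error, so your consensus step preserves it. No shearing is needed, and your plasmid cannot exclude the problem because it never touched blood. An inflated starting point would exaggerate an early decline and could hide later gains over the input.

1. Subsample to equal numbers of tag families and call each sample separately. Keep rare calls, using the plasmid as a guide to downstream error. A blanket 2% cutoff could erase most real input variants.
2. Orient calls to the viral genome and count all twelve substitution types, keeping G>U apart from C>A. Calculate each X>Y rate as Y bases at consensus X sites divided by total family depth at those sites.
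3. Compare these spectra between both meals and the bodies, and plot calls along the amplicons, colored by type. This is the deciding step. Rare G>U scattered over many sites and enriched only in meals suggests damage. An excess everywhere points toward something shared, such as library preparation. Agreement between replicates of one meal cannot clear it, since a whole batch can be biased.
4. If one meal is affected, use the other as baseline. If both are, sequence your frozen stock. As a fallback, remove G>U within the affected frequency range from every time point and mark those calls as uncertain.
5. Average 1 − Σp² across sites, with p as each allele's frequency. Draw the curves with and without G>U, recalculating any raw-count metrics too. Check whether the meals agree better and whether the trends persist.

Support for this artifact is narrow, oxidation has not been tested directly, and the corrections are precautions. If your spectra are comparable, use the unfiltered curves.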